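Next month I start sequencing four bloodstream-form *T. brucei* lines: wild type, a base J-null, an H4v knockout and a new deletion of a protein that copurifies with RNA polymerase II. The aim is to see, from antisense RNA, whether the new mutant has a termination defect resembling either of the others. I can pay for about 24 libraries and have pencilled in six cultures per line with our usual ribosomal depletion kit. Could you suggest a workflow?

Spend those 24 libraries on three cultures per line, with each RNA prepared in two ways. With depletion alone, your J-null would probably resemble wild type, and so would a new mutant that behaved like it.

J loss creates antisense peaks near termination sites that are visible in poly(A)-selected RNA. Depleted RNA contains on the order of 10–100 times more antisense to begin with, which is the likely reason they disappear there. If just 3% of local antisense quadruples, the total grows by only 9%, whatever the replication or depth. H4v loss behaves the other way around, lifting antisense up to about twofold along whole units in depleted RNA, with little effect after selection.

1. From each extraction, build one stranded oligo(dT)-selected library and one stranded, random-primed, rRNA-depleted library. Sequence them on the same instrument.
2. Slide a 5 kb window along every chromosome in 1 kb steps, counting the strands separately. Enlarge it if reads are scarce.
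3. Assign antisense according to each unit's orientation. At head-to-tail junctions, readthrough falls on the sense strand.
4. Express counts per million mapped reads, and take mutant-to-wild-type ratios within a preparation. Do not scale to total antisense or unit interiors, as either would remove an H4v-like shift.
5. Draw the ratios over the unit boundaries, giving each line one score for local peaks and another for unit-wide elevation.
6. Make sure that sense coverage is steady, the J-null responds in poly(A) libraries and the H4v knockout responds in depleted ones. Evidence for the exact sizes is thin, so also measure your own background by comparing the two wild-type preparations.
7. Describe the new mutant in both fractions, allowing that it may match neither reference.

All of these data reflect accumulated RNA. If a change appears only after selection, you will need nascent RNA to distinguish readthrough from altered processing or stability.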